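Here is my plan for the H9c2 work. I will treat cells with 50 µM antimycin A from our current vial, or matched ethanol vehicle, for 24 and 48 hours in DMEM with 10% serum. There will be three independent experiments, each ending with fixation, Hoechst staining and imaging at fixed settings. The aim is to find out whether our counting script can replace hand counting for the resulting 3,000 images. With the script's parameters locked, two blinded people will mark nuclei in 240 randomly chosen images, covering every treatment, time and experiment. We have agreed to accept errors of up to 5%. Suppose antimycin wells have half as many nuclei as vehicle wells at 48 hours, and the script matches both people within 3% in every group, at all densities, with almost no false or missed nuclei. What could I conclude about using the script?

A counting script is most dangerous when its errors follow the treatment. Antimycin can leave nuclei small, bright or fragmented, so the script might discard them or count one several times. In crowded vehicle wells it might merge neighbours instead. Either would distort your comparison while leaving an overall average looking respectable. But your agreement is within 3% in every group and at all densities, including the 48-hour wells where the two conditions differ twofold.

Matching totals could still conceal mistakes that cancel, with debris making up for overlooked nuclei. Your readers marked individual nuclei, though, and there were almost no false or missed ones, so the script is finding the same objects they are. One reader's peculiar habits cannot explain this, since it matches both, and blinding keeps their expectations out of it.

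Do 240 images speak for 3,000? They were drawn at random and cover all twelve combinations of treatment, time and experiment, averaging twenty images each. The parameters were locked, so the script was not adjusted to fit the answers. An occasional bad field could have escaped the sample, but a fault common enough to shift group means would very probably have appeared. Even if 3% errors ran in opposite directions in the two groups, a true ratio of 0.50 would read between about 0.47 and 0.53.

The potency of your vial and the binding of drug by serum could affect how many cells remain, and fewer nuclei could reflect death, detachment or slower division. Those matter when you interpret the biology. They do not affect this decision, because the script and the people saw the same images, drawn from the very set you need counted.

You can conclude with good confidence that the script meets your 5% standard and can replace hand counting for these images. Run it on all 3,000 with the parameters unchanged, and report the agreement you measured. I see no reason for further hand counting.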